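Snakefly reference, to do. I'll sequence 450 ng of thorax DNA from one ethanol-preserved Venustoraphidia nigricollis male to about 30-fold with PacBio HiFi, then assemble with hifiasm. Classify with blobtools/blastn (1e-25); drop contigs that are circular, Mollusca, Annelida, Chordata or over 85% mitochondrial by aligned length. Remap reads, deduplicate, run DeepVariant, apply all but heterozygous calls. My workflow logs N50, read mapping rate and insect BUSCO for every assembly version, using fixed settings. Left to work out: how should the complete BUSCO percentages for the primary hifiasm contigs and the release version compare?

The two complete BUSCO percentages should be essentially the same, either identical or within a few tenths of a percentage point. The insect set has roughly 1,400 genes, so each gene gained or lost moves the score by only about 0.07 points.

Could the filtering throw away real snakefly genes? To lower completeness, a discarded contig would have to carry the only complete copy of a BUSCO gene. Circular contigs are typically mitochondrial, bacterial or small repeat arrays, and contigs that are over 85% mitochondrial leave little room for a conserved nuclear gene. The taxonomic filter is the likeliest route, since a real snakefly contig can pick up a stray mollusc or vertebrate hit. But contigs carrying conserved insect genes will generally match arthropods best, and those with no hit are kept. Misassigned contigs should mostly be short and gene-poor. Losing even one percentage point would take about fourteen genes with no other copy in the assembly, which is unlikely with these rules.

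Polishing should do just as little. At 30-fold HiFi coverage the consensus is already very accurate. Leaving out heterozygous calls means I only change sites where the reads agree that the assembly is wrong, mostly small homopolymer indels. The reads come from the same male, so no other individual's variants are introduced. An occasional frameshift may be repaired, nudging a gene from fragmented to complete, and that is more likely than a gene being broken.

Any gaps caused by ethanol storage or low DNA input will already be in the primary contigs and will be shared by both versions. With BUSCO settings fixed, the log should show a slightly smaller release assembly with fewer contigs and practically unchanged completeness.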